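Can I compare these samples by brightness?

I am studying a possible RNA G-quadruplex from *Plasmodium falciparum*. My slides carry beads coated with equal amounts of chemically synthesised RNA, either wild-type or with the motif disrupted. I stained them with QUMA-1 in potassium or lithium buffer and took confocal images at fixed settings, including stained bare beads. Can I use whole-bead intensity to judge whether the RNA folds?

Best answer: Yes. Total QUMA-1 intensity is misleading in fixed parasites, where much of the fluorescence appears to come from nuclear DNA and nuclease controls are needed to identify the RNA contribution. Your beads carry chemically synthesised RNA, so there is no DNA to compete for the dye.

Subtract the bare-bead background in each buffer and compare intensities as planned. If the wild type is brighter in potassium than in lithium, and disrupting the motif reduces that difference, you have evidence that it can form a quadruplex in vitro.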